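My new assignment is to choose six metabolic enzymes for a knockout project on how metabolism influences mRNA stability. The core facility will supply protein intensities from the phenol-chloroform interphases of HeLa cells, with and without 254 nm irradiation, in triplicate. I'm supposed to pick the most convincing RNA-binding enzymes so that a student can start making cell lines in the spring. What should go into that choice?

Months of work will rest on these enzymes really binding RNA, and ranking by fold change won't establish that. Some proteins, even β-tubulin, climb with UV while carrying no detectable RNA. More rounds of extraction don't remove the risk. Being carried along by crosslinked complexes is the likely explanation, though RNA loss during handling remains possible. I'll use the table for a long list and make evidence of attached RNA the requirement for a knockout.

1. I'll prepare fresh irradiated and unirradiated interphases, saving input lysate. For each, I'll emulsify 200 µL of suspension in guanidinium-phenol with about 7% chloroform.

2. On top go four parts of 3.75 M lithium chloride in 50% isopropanol. This recovers less free protein than methanol precipitation, with no detectable sacrifice of RNA.

3. I'll invert slowly and wait one minute, at least four times over. Hurrying can waste as much as half the RNA.

4. Then I'll vortex, centrifuge at 14,000 × g for five minutes, wash in 95% methanol, deplete DNA and repeat the precipitation.

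5. Before any protease touches the material, I'll set up matched aliquots with and without RNase Cocktail, using 2 µL per 15 µg RNA and never under 0.2 µL. Both get two hours at 37 °C.

6. I'll immunoblot them next to the input and unirradiated samples. Nucleolin's normal-mass band should intensify with RNase, and β-tubulin should be missing or steady. If either misbehaves, I'll fix the preparation first.

The comparison between digested and undigested lanes matters most. RNA holds a protein back in the gel, so a clear gain at normal mass, confined to irradiated cells, shows binding. It won't tell me where any free protein came from.

A flat or missing band doesn't rule an enzyme out, since gels miss some binders. Those candidates get an independent in-cell test, and the student receives only enzymes that pass one test or the other, even if that means fewer than six.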